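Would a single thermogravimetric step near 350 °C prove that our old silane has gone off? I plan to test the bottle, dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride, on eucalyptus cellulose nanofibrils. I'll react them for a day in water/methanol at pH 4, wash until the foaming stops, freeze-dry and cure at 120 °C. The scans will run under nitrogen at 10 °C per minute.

Your test removes everything loose and only afterwards applies the heat meant to attach it. With that sequence, an empty product cannot tell you whether the reagent was inactive or merely hadn't reacted yet, because both kinds wash out.

A lone step near 350 °C would indicate essentially unmodified cellulose. But good silane also gives that outcome at pH 4 when washing precedes curing, probably because it is still largely uncondensed. You could discard a sound bottle and fail again with its replacement.

Test it at pH 8, where working silane yields wash-resistant cationic fibrils, along with some aggregates. Use about 60 mmol per gram of cellulose, hydrolyse for two hours, and react for 24 hours at room temperature, rechecking the pH after mixing. Scan an ethanol-washed portion beside untreated fibrils and look for extra losses near 230 and 470 °C. Suspect the bottle only if those are missing after the pH 8 treatment.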